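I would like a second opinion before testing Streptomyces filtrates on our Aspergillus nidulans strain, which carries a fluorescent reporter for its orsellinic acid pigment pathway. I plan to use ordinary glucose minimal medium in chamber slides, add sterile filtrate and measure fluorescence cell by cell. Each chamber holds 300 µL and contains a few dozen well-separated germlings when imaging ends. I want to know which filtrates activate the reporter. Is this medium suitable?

Yes, keep your medium. Nutrients become a concern when they let the fungus grow into dense mycelium, where induction barely shows, possibly because too many cells share the inducer. That is why week-long plate assays can benefit from unfed agar with small feeding plugs. Your chambers still hold only scattered germlings at the end, so that crowding never develops. Add the filtrates as planned, include uninoculated bacterial broth and a known inducer as controls, and compare background-corrected fluorescence using independent chambers as replicates.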